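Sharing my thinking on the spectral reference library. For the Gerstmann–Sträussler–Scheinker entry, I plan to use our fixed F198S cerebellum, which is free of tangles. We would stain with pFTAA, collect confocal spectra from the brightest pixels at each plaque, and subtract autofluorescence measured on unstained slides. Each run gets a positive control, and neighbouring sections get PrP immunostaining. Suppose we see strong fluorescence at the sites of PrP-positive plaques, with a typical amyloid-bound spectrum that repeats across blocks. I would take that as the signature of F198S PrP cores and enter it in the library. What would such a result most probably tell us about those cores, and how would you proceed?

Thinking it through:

What could glow at these plaques besides PrP? Tau binds pFTAA, but this cerebellum has no tangles, so I rate that risk as small. Could it be lipofuscin or fixation background? The unstained slides should reveal those. Neither would readily mimic the structured spectrum of bound pFTAA.

Does an amyloid spectrum identify the protein, though? No. The dye binds many amyloids. In F198S disease, amyloid beta can accumulate around PrP cores, especially in older patients. A lack of tangles doesn't exclude it. I don't know whether this cerebellum has any, so that possibility stays open.

Must the cores themselves stain well? Not necessarily. Binding and brightness depend on the fibril fold and on access. A compact, fixed core could stay dim while material around it shines. Choosing the brightest pixels would then select that material every time.

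Would the planned checks catch this? I don't think so. A neighbouring section shows that a PrP plaque is there. It can't assign individual pixels to PrP. The positive control shows that the stain worked. Agreement across blocks shows consistency, but a recurring companion deposit would be consistent too.

What would the result tell me, then? Most probably that these plaques contain or are bordered by some amyloid that binds pFTAA. It would say little yet about the cores, which could even be unstained. I see a real risk of filing an amyloid beta rim spectrum under PrP. I am unsure how likely that is here, but confident that this design can't distinguish the two.

I would hold the entry and make two changes. First, sample core centres and rims separately, choosing them by anatomy whatever their brightness. Second, immunostain those same sections for PrP and amyloid beta after imaging, and align the images. Enter a core signature only if it comes from PrP-positive centres free of amyloid beta. If those centres are dark, record that instead.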